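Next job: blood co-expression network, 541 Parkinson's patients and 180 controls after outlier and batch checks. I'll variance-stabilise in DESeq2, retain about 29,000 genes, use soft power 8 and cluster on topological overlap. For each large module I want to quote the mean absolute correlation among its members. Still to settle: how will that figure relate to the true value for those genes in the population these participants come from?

My first thought is that the same people are used both to choose the modules and to measure their tightness, so chance correlations could flatter the figure. With 721 participants, though, a correlation has a standard error of about 0.037 near zero and 0.028 near 0.5. Unrelated genes would average an absolute correlation of about 0.03. Among roughly 420 million pairs, the most extreme chance values would reach about 0.22, but at power 8 these carry around 700 times less weight than a correlation of 0.5. Topological overlap also requires shared neighbours. Noise is therefore very unlikely to build a large, tight module. Selection will favour some lucky borderline members, but they should barely move an average over hundreds of genes.

Next I ask whether the method suits this material. It grew up on microarrays, and relies on continuous values with reasonably even variance from independent, comparable samples. Raw sequencing counts lack that even variance, but variance stabilisation largely supplies it, and outliers and batches have been checked. Keeping 29,000 genes will include weakly expressed ones, which should mostly stay unassigned or peripheral.

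Blood is also a cell mixture, and I am pooling patients with controls. Varying neutrophil or lymphocyte proportions will drive some modules, but those correlations exist in the source population too, so they affect interpretation without making the estimate wrong. Pooling matters little unless disease shifts are large: even a half standard deviation shift in both genes induces a correlation of only about 0.045 between otherwise unrelated genes.

I therefore expect each large module's mean absolute correlation to be close to its true value for those genes, roughly within 0.02 to 0.04, with any upward selection bias probably around 0.01 or less. I can quote it as it stands, describing it as co-expression in blood from a population with this mix of patients and controls.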